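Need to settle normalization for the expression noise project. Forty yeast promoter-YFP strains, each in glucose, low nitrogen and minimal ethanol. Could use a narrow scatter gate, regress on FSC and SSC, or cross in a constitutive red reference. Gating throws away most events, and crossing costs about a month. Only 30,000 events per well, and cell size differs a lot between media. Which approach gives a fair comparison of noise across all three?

Regress on FSC and SSC, separately for each well. That uses nearly all 30,000 events and avoids a fixed gate, which would select different parts of the size and cell cycle distributions in each medium.

Remove debris, clumps and unstable flow periods, then fit YFP against both scatter channels, allowing curvature. Calculate noise as residual variance divided by the squared mean, first subtracting the residual variance and mean of an untagged strain in the same medium. Flag strains near background. Use at least three independent cultures, with fixed instrument settings and matched growth phase.

A shift from glucose to minimal ethanol can strongly acidify a subset of cells. YFP dims in acid, so this could pass for noise even after regression. Before the full screen, run a constitutive YFP strain in all three media. If it splits in ethanol, check pH with a separate pHluorin strain and try longer adaptation. If the split persists, use the more acid-tolerant mScarlet-I as the reporter, still corrected by scatter.

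Next, plot noise against mean expression and compare promoters by their distance from the trend. Noise generally falls as expression rises, so a medium can look noisier simply because it lowers expression. Report any shift in the overall trend between media separately.

As a check, repeat the analysis with a narrow gate centered on each medium's scatter peak. Keeping 5% leaves 1,500 cells, usually enough to estimate a CV to within a few percent of its value. If the conclusions agree, consider the size correction settled.

The red reference is worth the month only if you need to remove cell-wide variation that scatter misses. Its own expression will change with medium, and it cannot correct acid dimming of YFP. If the two analyses disagree, cross five or six representative strains first.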